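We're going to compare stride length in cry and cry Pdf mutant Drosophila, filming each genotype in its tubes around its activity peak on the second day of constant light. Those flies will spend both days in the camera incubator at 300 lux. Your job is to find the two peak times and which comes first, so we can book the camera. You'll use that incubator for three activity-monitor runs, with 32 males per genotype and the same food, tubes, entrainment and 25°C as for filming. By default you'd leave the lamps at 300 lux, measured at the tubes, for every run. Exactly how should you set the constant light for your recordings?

We need peak times that will hold on filming day, so let's ask what could shift them between the monitors and the camera. Without functional CRY, flies generally stay rhythmic in constant light, but light still reaches the clock through the eyes, and its effect on period depends on intensity and on PDF signaling. A period change of an hour would move a peak by up to about two hours by day two, and it needn't move both genotypes equally. Dimming or brightening the lamps to get cleaner rhythms could therefore give us the wrong booking. We might expect cry Pdf to peak first, since losing PDF usually advances evening activity, but the recordings should settle that.

At 300 lux, is there any mismatch left to worry about? We have the same incubator, food, tubes, entrainment and temperature. Lux is a poor measure of what a fly sees, but the same lamps give the same spectrum, so matching lux is meaningful here. The monitor housing could shade the flies a little, but we measure at the tubes, and the infrared beams are essentially invisible to them.

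Light may also drive activity directly, and the second day may still contain transients from entrainment. Both will be present during filming, so both belong in our estimate. Rhythms can split or drift apart over many days of constant light, but little of that accumulates in 48 hours, and we read the peaks directly from day two. If individual peaks scatter by, say, two hours, 32 males give a standard error of about 20 minutes per run, and three runs show us the repeatability. That is ample for booking a camera.

The default carries little risk of mistiming the filming. We leave the lamps on continuously at 300 lux, measured at the tubes, for all three runs, starting constant light at the same point in the cycle as for the filmed flies.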